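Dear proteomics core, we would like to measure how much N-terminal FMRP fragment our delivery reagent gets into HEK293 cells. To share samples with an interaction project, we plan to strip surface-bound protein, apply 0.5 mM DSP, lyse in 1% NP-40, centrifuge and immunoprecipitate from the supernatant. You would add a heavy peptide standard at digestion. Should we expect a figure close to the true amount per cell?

Dear colleagues, your figure would describe the entire cell, but we would receive only what survives a cleanup. No accuracy at our end restores material removed earlier. A retina mounted for microscopy illustrates the difficulty, because cells cut away with its edge are missing from the total however carefully the rest are counted.

In your workflow the centrifuge does the cutting. The fragment joins large RNA-protein assemblies, which DSP probably fastens together until they sediment. Our standard goes in afterwards and cannot correct for that. Expect a substantial underestimate, which could lead you to reject a delivery reagent that works.

At 0.5–1 mM DSP, most of this fragment ends up in the pellet. The range that preserves its solubility is far lower, at 1–10 µM, so the interaction project needs a change as well. For shared samples, please start with 10 µM for 30 minutes at room temperature. Bracket it with a series from 0.5 to 100 µM and a DMSO control, because stopping at 50 µM would miss that range. Hold cell density and volume constant, and blot equal cell equivalents of both fractions under reducing conditions. Send us samples made at the highest dose that adds no pelleting of the fragment or a known partner, along with the shares of fragment left in the pellet and lost during immunoprecipitation, since the figure must be corrected for both.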